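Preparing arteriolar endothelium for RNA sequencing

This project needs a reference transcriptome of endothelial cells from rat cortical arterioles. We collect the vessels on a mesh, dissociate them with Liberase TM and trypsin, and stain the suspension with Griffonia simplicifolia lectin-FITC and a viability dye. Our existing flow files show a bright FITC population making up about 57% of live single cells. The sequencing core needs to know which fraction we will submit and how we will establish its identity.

Submit CD31-positive, CD11b-negative cells. The bright FITC population is probably vascular smooth muscle. Although this lectin marks endothelium in mouse brain, in these rat digests it labels smooth muscle and leaves CD31-positive endothelium unstained. Sorting on it would probably give us the transcriptome of the wrong cell type.

1. Remove meninges and myelin, then pass gently digested cortex through a 10 µm mesh. Dissociate the retained arterioles separately, because the filtrate carries capillary pericytes and parenchymal cells.
2. Before booking the sort, stain an aliquot with lectin-FITC and anti-CD31-PE. This step matters most, because the evidence is limited and results differ between labs. Expect two separate single-positive populations. Substantial double staining means that lectin alone cannot identify smooth muscle in our hands.
3. Add anti-CD11b on a third fluorophore, so that microglia and perivascular macrophages can be excluded from the endothelial gate.
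4. Count and sort endothelium by CD31. Record smooth muscle as 100 × (lectin-positive, CD31-negative, CD11b-negative cells) ÷ (all live single cells). Plan RNA input from the CD31 count, since the lectin count could overstate endothelial yield twofold or more.
5. To collect smooth muscle for comparison, label another aliquot with lectin-FITC and PE antibodies against both CD31 and CD11b. Deplete with anti-PE magnetic beads, then capture with anti-FITC beads. Do not submit the PE fraction as pure endothelium, because it includes myeloid cells.
6. Run quantitative RT-PCR on the lectin fraction against whole cortex and the PE fraction, because staining alone does not prove identity. Acta2 and Myh11 should be enriched, with endothelial, myeloid, glial and neuronal markers depleted.

Until then, label the 57% as "Lectin-positive cells, presumptive vascular smooth muscle (%)". Repeat step 2 whenever the lectin product, enzymes or disease model change, as the cause of this binding pattern is unknown.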